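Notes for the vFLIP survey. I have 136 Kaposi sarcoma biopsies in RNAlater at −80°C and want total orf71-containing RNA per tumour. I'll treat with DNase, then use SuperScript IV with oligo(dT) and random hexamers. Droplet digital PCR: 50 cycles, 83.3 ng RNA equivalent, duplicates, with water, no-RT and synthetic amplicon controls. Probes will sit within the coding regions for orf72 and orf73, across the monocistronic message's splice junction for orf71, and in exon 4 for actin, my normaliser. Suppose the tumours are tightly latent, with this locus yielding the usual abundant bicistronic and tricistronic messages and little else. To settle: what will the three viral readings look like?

The readings depend on which messages contain each probe's target. The tricistronic message carries orf73, orf72 and orf71. The bicistronic message has orf73 spliced out and carries orf72 and orf71. The monocistronic message has both upstream coding regions removed, which creates a junction that neither of the others has.

That matters because your orf71 probe spans this junction. Both abundant messages contain the whole vFLIP coding sequence, but neither will register in that assay. It would approximate total orf71 RNA only if the monocistronic form dominated, and in the tightly latent tumours you describe, that form is a very small minority. Mixed priming and 50 cycles cannot recover a junction that is absent, and the synthetic amplicon will amplify perfectly well, so your controls will not reveal the mismatch.

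A separate concern is the normaliser. Your 83.3 ng represents roughly several thousand cells' worth of RNA, with perhaps hundreds of actin messages or more per cell. That is well above the roughly 100,000 copies that a 20,000-droplet reaction can quantify, even allowing for incomplete reverse transcription. Actin will probably need its own dilution, though this does not affect the ranking of the viral counts.

Expect orf72 to be highest, since it counts bicistronic plus tricistronic RNA. The orf73 reading should be clearly positive but lower, since it counts only the tricistronic form. The orf71 reading will be at or near background, with perhaps a few positive droplets, even though orf71-containing RNA is about as abundant as orf72-containing RNA. It would be wrong to read that as absent vFLIP expression. For the total you want, put the primers and probe within the orf71 coding region, relying on your DNase and no-RT controls to exclude viral DNA. That assay should closely track orf72, and you can keep the junction assay as a separate measure of the monocistronic form.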